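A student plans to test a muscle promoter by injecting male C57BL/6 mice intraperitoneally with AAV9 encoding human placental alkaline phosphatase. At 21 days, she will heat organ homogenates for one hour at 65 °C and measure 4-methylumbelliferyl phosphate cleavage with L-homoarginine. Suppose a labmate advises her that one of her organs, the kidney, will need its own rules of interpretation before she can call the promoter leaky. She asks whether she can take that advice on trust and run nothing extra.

**1. Is the advice sound for her experiment?**

Yes. With this strain, sex, timing and assay, kidney homogenates read high even when the mouse has received nothing but PBS. Heat and L-homoarginine are meant to suppress native phosphatases, which makes it tempting to assign whatever remains to the reporter. That reasoning holds for organs such as muscle, heart and liver, where vehicle samples read low, but it fails in kidney. The enzyme responsible is unsettled, and she does not need to identify it to act.

**2. Can she therefore do without extra samples?**

No. She should expect background, but its size is too uncertain for her to borrow a value or a cutoff. A high treated kidney could contain background alone or background plus real expression. Dismissing it might conceal a leak, while accepting it might invent one. Buffer wells and other organs cannot separate these possibilities. Without vehicle kidneys and an independent readout, she would have to list kidney as unresolved.

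**3. What should she do, from start to finish?**

First, she should assay kidney and liver from about three untreated or PBS mice, loading 30 µg protein per well beside a buffer blank and placental phosphatase standards. Kidney slopes as low as liver and blank would let her analyze that organ in the ordinary way.

Next, and most importantly, she should run PBS kidneys together with the treated kidneys in the main experiment. She should also fix a portion of each in paraformaldehyde and stain both groups with nitroblue tetrazolium and X-Phos, next to a known positive tissue.

If treated kidneys exceed PBS kidneys and staining or reporter mRNA confirms expression, she can credit the reporter. If the groups are similarly high and unstained, the signal is background, though slight expression is not excluded. She should then drop kidney from the quantitative comparison, state why, and present its staining.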